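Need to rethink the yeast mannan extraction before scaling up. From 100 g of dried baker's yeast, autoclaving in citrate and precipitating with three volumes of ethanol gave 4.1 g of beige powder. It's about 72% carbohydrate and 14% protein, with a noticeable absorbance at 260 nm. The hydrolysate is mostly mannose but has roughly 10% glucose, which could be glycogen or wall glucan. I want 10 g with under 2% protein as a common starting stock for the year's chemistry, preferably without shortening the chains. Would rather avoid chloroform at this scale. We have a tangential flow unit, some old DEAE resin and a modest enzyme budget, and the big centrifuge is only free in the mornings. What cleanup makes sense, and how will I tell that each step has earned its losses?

I'd use enzymes followed by tangential flow, keeping DEAE for polishing. Much of your protein is covalently attached to the mannan, so it needs digesting, and chloroform wouldn't help much anyway. You have about 2.7 g of mannan per 100 g of yeast, so allow 600 g of yeast for roughly 65% cleanup recovery. Pilot on 1 g of your powder first.

Start by treating a little with amyloglucosidase at pH 4.5 and measuring free glucose. If that releases most of the glucose, it's glycogen, and you should treat the whole batch. Otherwise suspect wall glucan, and clarify thoroughly before paying for a glucanase, since crude preparations can attack mannan.

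Dissolve at 20 mg/mL in Tris at pH 7.5 to 8 with 2 mM magnesium, and give it a few hours with a nuclease that digests RNA, the likely source of the 260 nm absorbance. Then add 5 mM calcium and Pronase at 1% of the powder weight. Digest for 48 hours at 37 °C, redosing halfway, with 0.02% azide to prevent growth. Time this to finish for a morning spin.

Diafilter on a 10 kDa membrane with five volumes of 0.3 M NaCl, then water until the conductivity levels off. Keep the permeate until you've checked it for mannan.

If protein or nucleic acid persists, try regenerated DEAE on a small portion with salt steps up to 0.5 M. Assay every fraction, because phosphorylated mannan binds too. Cetavlon precipitation from borate is the fallback for stubborn glucan. Avoid alkali, which strips O-linked chains, even though it lowers protein.

After each step, record mannose recovery, protein, A260, glucose fraction and the size-exclusion profile. I'd keep a step that halves its target contaminant while retaining about 85% of the mannose. Expect some size shift as proteolysis separates glycans from their shared backbone. Confirm final protein by amino acid analysis, and blend all batches in solution before freeze-drying so the year's stock is uniform.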